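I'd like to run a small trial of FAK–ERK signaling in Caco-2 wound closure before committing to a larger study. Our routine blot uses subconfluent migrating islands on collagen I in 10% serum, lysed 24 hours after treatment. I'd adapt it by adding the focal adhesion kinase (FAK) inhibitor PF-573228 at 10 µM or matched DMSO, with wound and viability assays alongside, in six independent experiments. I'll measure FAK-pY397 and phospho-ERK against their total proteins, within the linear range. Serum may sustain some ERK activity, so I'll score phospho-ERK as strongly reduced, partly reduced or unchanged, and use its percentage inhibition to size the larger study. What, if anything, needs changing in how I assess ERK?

The quantity sought is the change in ERK phosphorylation caused by inhibiting FAK. Matched DMSO accounts for the solvent, total-protein ratios within the linear range account for loading, and six independent experiments give a rough variance. Collagen I and serum both stimulate ERK through routes that can bypass FAK. They are equal across arms, and the scoring already allows for residual activity.

The inhibitor, however, does more than remove one input to ERK. Over 24 hours, any initial fall in ERK activity can relax negative feedback on growth factor receptors and RAF, while serum continues to drive them. Altered adhesion and spreading can also provoke compensatory signaling. In addition, 10 µM is high enough to risk effects on other kinases and on the cell cycle. Reduced FAK-pY397 would confirm target engagement, and preserved viability would exclude substantial killing, but neither would exclude these effects.

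It follows that phospho-ERK at 24 hours could be below, equal to or above control. The three proposed categories cover only the first two outcomes. A real increase would be forced into "unchanged" or treated as a failed experiment, while an early fall followed by recovery would suggest that ERK is independent of FAK. Sizing the larger study on percentage inhibition would then build in an effect whose direction has not been established. The routine 24-hour lysate remains relevant to wound closure, but alone it cannot separate the initial response from adaptation.

The assessment should therefore become continuous and two-sided. For each experiment, calculate the log ratio of phospho-ERK/total ERK in treated cells to that in matched DMSO, and report the mean with its confidence interval, allowing explicitly for an increase. Add one early pair of lysates, at about one hour, to the same experiments. Then size the larger study for a two-sided test, using the variability of those log ratios and the smallest change that would matter biologically.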